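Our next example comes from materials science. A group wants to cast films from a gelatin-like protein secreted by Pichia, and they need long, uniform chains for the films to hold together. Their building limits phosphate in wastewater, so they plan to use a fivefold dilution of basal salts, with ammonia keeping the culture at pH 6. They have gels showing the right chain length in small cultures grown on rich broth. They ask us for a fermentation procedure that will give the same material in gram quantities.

The most valuable thing we can tell them is to weigh in ammonium chloride, about five grams a liter, before the yeast goes in.

Think about what that phosphoric acid was doing. As ammonia neutralized it, the tank filled with ammonium. Near this pH, the millimolar stock is about 1.1 times the acid, minus the potassium hydroxide, plus any ammonium you add as a salt. Their dilution shrinks it from around 350 to around 70. Won't the controller make up the difference? It might, but it senses only pH. In such lean medium, protein breakdown can set in without warning and take every chain before tomorrow's sample.

So here is the procedure. First, for one liter, mix 5.3 milliliters of 85 percent phosphoric acid, 0.2 grams of calcium sulfate, 3.5 grams of potassium sulfate, 2.8 grams of magnesium sulfate heptahydrate and 0.8 grams of potassium hydroxide, with glycerol and trace salts as usual.

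Second, add five to six grams of ammonium chloride, and only then bring up the pH. You gain about 100 millimolar ammonium with no extra phosphate. Six to seven grams of ammonium sulfate carries similar nitrogen, but you would have to test it.

Third, expect conductivity to start about 12 millisiemens per centimeter higher, so dilute or diafilter ahead of any ion exchanger.

Fourth, from the glycerol feed on, pull samples every few hours. Measure ammonium, add more if it is sliding toward zero, and run reducing gels. If a band comes and goes, the protein was made and then destroyed.

Fifth, harvest when full-length chains are most abundant. If they break down with plenty of ammonium present, try inducing for less time with fewer cells.

I should say that the evidence is narrow and the mechanism unsettled. Some clipping may remain, and a longer or denser run may need more nitrogen and minerals. Their own gel series will tell them how well the dose suits this material.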